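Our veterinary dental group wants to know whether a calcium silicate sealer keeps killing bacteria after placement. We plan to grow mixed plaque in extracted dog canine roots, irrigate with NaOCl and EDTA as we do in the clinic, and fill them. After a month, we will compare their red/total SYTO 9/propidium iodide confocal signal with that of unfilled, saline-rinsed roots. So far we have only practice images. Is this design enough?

No, because an inert sealer could look effective in that comparison. Dentin eroded by NaOCl, more so with EDTA, can take on red fluorescence even when it holds no bacteria. The color tapers away from the canal, just as you would expect from a diffusing antimicrobial.

To test the sealer alone, leave NaOCl out from tooth cleaning onward. File with saline, remove the smear layer using short sonic activation of 17% EDTA, and finish with ultrapure water. Then inoculate, and compare filled with unfilled roots.

If you also need the clinical sequence, give it to both filled and unfilled roots, and assume their ratios may overestimate death. For every condition, carry uninoculated roots through the whole month and photograph equivalent sites at the same settings. Only one research group has described this staining, so let these roots show its size in dog teeth.

Use them to set scoring rules that ignore haze between tubules and halos around them, and that return almost no dead bacteria where none were added. Report green survivors together with the dead-zone area, excluding the canal. Should no rule pass, judge the sealer by viable counts.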